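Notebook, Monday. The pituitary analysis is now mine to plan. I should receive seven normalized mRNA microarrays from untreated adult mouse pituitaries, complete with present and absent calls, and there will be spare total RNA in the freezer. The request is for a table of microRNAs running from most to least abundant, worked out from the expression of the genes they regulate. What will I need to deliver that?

My instinct is to sort by target expression and read the highest targets as the least microRNA. But in mouse tissue arrays, microRNAs with targets raised above the overall target pool aren't detectably scarcer than those with unshifted targets. That doesn't prove their levels equal, but it leaves me nothing to build the bottom of the table from.

The other direction is useful. In mouse and human tissues apart from heart, lowered targets mark more abundant microRNAs on average. So I can produce a shortlist.

1. I'll keep the genes called present and work with their log signals.
2. I'll attach TargetScan conserved seed predictions, which recover more known microRNAs than miRanda or RNAhybrid in mouse brain, liver and skeletal muscle.
3. I'll merge microRNAs sharing a seed, the short stretch that recognizes targets, and retain families with more than 50 expressed targets.
4. I'll compare each family's targets with all expressed predicted targets, using a Wilcoxon rank sum test and a Welch t-test, both one-sided for lowering.
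5. I'll divide each family's count of targets below the background median by its count above, and rank those ratios.
6. A test passes at p < 0.1. For the ratio, I'll pass about as many top families as pass a test. Any family passing at least two of the three methods makes my list.

Even in those three tissues, this approach misses a third or more of known microRNAs overall, so being left off can't mean being absent. Agreement with known expression is modest, some scarce microRNAs get through, and I can't tell family members apart.

I'll hand over a table headed "Candidate active families" and leave the remainder unranked. For any microRNA the project will depend on, including any we want to call rare, I'll run a validated RT-PCR assay on the spare RNA.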